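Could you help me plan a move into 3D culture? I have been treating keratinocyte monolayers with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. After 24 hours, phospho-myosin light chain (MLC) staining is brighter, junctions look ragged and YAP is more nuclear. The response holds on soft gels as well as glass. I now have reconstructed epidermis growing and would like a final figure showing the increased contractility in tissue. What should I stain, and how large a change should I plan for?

Plan for a decrease. These cytokines can raise phospho-MLC in monolayers across 0.5–50 kPa yet lower it in stratified epidermis within 24 hours, so your soft gels do not predict the tissue response.

Your monolayer cells pull on matrix adhesions, which inflammation enlarges. Suprabasal cells rely on cell-cell junctions, which it weakens, and their junctional phospho-MLC seems to build with differentiation, which it impairs. Both explanations are plausible but unproven.

I would proceed as follows.

1. Stain untreated tissue first. Phospho-Ser19 MLC should be cytoplasmic and strongest basally, while phospho-Thr18/Ser19 MLC should outline spinous and granular cells. Expect treatment to dim both and break up the outlines.
2. Run independent pilot cultures to set your sample size, since there is no established fold change. Harvest at 24 and 48 hours.
3. Measure background-subtracted mean intensity over the epidermis, then examine individual layers and border continuity. Divide treated by control within each model.
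4. Confirm stimulation through IL-8, CCL20 or IL-36γ induction and your usual phospho-MLC rise in parallel monolayers.
5. Stain E-cadherin, β-catenin and keratin 10. Junctional protein loss is clear by 48 hours, although the transcripts may stay level.
6. Divide mean nuclear YAP by adjacent cytoplasmic YAP after subtracting background. Your nuclear YAP and ragged junctions should both reappear in tissue, but neither shows that myosin phosphorylation rose.
7. To separate junction effects from motor effects, try the ROCK2 inhibitor KD025 at 20 μM. It can protect junctions and limit nuclear YAP with little change in tissue diphosphorylated MLC, though off-target action is possible. Blebbistatin and Y-27632 need inhibitor-only controls because they themselves disrupt monolayer junctions and increase nuclear YAP.

Label the figure as MLC phosphorylation, because staining does not measure force. Evidence for the reversal comes mainly from one immortalized line, so let your pilot confirm the direction in your cells.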